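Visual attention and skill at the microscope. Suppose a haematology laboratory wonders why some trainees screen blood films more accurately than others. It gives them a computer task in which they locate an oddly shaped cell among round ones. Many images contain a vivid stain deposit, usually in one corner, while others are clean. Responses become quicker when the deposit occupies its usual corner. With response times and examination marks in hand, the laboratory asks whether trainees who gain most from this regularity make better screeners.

Begin by using the clean images to measure how much a deposit distracts each trainee. Someone who loses 150 milliseconds to it has far more to recover than someone who loses 20, even if they learn equally well. Correlating the gain directly with marks therefore mixes learning with susceptibility to capture.

Take mean times for correct responses and define:

Suppression S = unusual-corner time − usual-corner time.

Capture C = unusual-corner time − clean-image time.

Divide the unusual-corner trials between the two calculations so that the same noise does not enter both. Even then, a correlation approaching one half would be unsurprising.

Next, ask whether the scores rank people consistently. For S, C and the marks Y, average the half-to-half correlation over thousands of random splits, made within conditions, and apply 2r/(1+r). Draw scatterplots of odd against even trials, and of first against second sittings if available. Identify bivariate outliers by minimum covariance determinant distance, with a threshold chosen beforehand, such as a squared distance of 13.8. Present reliability both including and excluding them, because extremes can be genuine. A shapeless cloud with a few distant points can yield a respectable coefficient that all but vanishes without them.

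Now set the ordinary correlation beside the partial correlation, giving intervals for each:

r(SY given C) = (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

Error in C makes this correction incomplete. It is better to model the three image types and the marks hierarchically, with correlated trainee effects, and evaluate the expression at every posterior draw.

Finally, repeat both correlations with the outliers omitted. A claim about learning must pass both tests, and a link lost on adjustment could reflect either learning or distractibility. Expected correlations cannot exceed √(reliability of S × reliability of Y), so finding nothing with an unreliable score settles nothing.

Most evidence comes from simple coloured shapes. The same calculations will show how far it holds for cell images.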